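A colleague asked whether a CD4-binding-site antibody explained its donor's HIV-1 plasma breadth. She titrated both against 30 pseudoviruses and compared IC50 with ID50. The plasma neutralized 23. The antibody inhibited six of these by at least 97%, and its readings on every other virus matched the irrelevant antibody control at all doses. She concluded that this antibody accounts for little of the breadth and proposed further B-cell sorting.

The telling detail is that the antibody either neutralizes almost completely or does nothing above background. Six viruses are inhibited by at least 97%, and the others follow the negative control.

IC50 coverage becomes misleading when an antibody produces real, dose-dependent inhibition that levels off near or below 50% on several viruses. Recognized strains are then counted as resistant, and an absolute IC20, checked against controls, gives a fairer comparison with plasma. Her panel contains no such curves. Lowering the cutoff would recover no hidden activity and could only add calls caused by noise.

Her analysis should therefore go forward with IC50. She should report that the antibody covers six of the 23 plasma-sensitive viruses, list maximum inhibition, and give Spearman's correlation between IC50 and ID50 with resistant viruses tied as least potent. The remaining 17 require other antibodies, which could recognize either different epitopes or the same site in a different way. Further sorting is a reasonable next step, and mapping the plasma would help her choose the probes.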